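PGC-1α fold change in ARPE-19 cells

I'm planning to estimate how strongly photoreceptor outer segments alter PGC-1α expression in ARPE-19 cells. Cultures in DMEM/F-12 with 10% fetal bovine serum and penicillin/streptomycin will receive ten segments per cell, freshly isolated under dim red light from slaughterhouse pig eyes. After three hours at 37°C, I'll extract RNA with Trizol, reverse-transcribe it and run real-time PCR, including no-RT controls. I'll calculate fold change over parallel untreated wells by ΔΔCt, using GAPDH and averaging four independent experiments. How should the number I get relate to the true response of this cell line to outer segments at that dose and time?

Your fold change should be a fair estimate of the true PGC-1α mRNA response at that dose and time, with ordinary experimental scatter.

Could material carried over from the eyes drive it instead? It would need to be potent at trace levels. Standard gradient isolation and washing remove most soluble material and debris, and ten segments per cell brings very little residue into medium already rich in serum proteins and growth factors. The segments are much the likelier stimulus. Parallel wells share the medium and timing, and the no-RT controls check for genomic DNA. Average the four ΔΔCt values, then convert the mean and its confidence limits to fold change.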